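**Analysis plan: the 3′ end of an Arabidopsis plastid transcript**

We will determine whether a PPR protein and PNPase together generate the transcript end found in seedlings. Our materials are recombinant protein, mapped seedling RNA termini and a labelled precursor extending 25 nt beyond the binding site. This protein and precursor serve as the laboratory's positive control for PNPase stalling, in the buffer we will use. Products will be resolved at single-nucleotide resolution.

The standard analysis sizes the stalled fragment from a tailed RNA, which can fail if the tail lets PNPase drive through the bound site. An untested protein would therefore first need a full-length survival test on RNA ending 0–1 nt after its site. Ours already stalls PNPase on this precursor, so we will proceed conventionally. We will size the product against RNA markers and compare its end with the seedling termini. Because stalling results differ across laboratories, each run will verify that the fragment requires both protein and enzyme.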